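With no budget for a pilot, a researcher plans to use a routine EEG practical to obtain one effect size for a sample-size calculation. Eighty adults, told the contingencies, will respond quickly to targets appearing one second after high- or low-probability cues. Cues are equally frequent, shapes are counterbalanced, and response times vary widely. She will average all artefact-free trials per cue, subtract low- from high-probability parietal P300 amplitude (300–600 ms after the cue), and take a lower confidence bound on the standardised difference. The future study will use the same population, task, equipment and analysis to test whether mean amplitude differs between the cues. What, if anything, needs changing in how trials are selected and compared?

I need this effect size to describe what the future study will measure. Borrowing one works when the population, task, equipment and analysis carry over, and all four do here. What remains is whether the trial handling distorts the comparison.

The wide spread of response times makes me consider matching trials on speed. That can matter when movement activity falls inside the measurement window. But this window closes 600 ms after the cue, 400 ms before the target appears, so responses to that target cannot enter it. Speed is also partly a consequence of the expectation the cue creates. Matching on it would select on an outcome, discard trials and possibly remove some of the real effect.

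Anticipatory activity could begin before 600 ms and differ between cues. That would complicate a claim about a pure P300 generator, but the planned test asks only whether mean amplitude differs, and the same activity would contribute in both studies.

Could rarity or appearance explain a difference? The cues are equally frequent and their shapes are counterbalanced, so neither should. Participants are told the contingencies, which removes the need to discard an initial discovery phase. Artefact rejection may leave unequal trial counts, but mean amplitude, unlike peak amplitude, is not systematically inflated by a noisier average. That noise also belongs in the variance the future study will face.

Finally, with eighty people, a modest paired standardised difference has a standard error of about one over the square root of eighty, or 0.11. Her lower confidence bound allows for that uncertainty. A bound near zero would signal that the study may need to be large, without implying faulty trial selection.

I would change nothing. She should average all artefact-free trials per cue and make the comparison as planned.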